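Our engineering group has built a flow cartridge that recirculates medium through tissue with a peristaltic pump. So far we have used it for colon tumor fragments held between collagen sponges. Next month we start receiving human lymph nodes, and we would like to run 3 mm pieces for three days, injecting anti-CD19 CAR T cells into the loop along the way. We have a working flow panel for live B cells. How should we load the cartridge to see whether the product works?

Your final B cell count reflects killing, spontaneous death and cells carried off by flow. Lymphocytes wash out of sponge-mounted tissue and viability suffers, so replace the sponges with 0.5% agarose, poured around the pieces at 40 °C and allowed to set.

Inject CAR T cells at 24 hours, leaving the gel in place. Although its pores seem too small, a few reach the tissue and measurably deplete B cells within about two days. Compare against matched pieces given untransduced cells. Evidence is limited, so pilot retention and viability in your cartridge.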